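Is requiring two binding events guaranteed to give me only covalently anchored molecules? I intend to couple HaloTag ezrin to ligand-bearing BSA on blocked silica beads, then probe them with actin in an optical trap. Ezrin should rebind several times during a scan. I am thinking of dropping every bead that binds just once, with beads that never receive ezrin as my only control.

No. It is a workable rule, but it hasn't been shown to improve counts or lifetimes.

The problem it addresses is real. These beads can give one event after exposure to the fusion even when the ligand is missing, so accepting everything can inflate your anchored count. That rests on a passing observation, with no established frequency. However, an anchored molecule can also bind just once in a short scan, and repetition doesn't prove a covalent link.

Your control only tests the blocked surface. Add ligand-free beads, incubated with the full ezrin fusion and washed identically. Scan 50 to 100 of each kind before excluding anything, continuing after a first event for roughly ten typical gaps between events.

If ligand-free beads repeat, the rule won't protect you, so try better washing or blocking. If they are silent, keep the usual analysis with an upper bound on background when singles are rare, and investigate slow rebinding or pulling damage when singles are common. Adopt your cutoff if they bind once while coupled beads repeat, and show results with and without the dropped beads.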